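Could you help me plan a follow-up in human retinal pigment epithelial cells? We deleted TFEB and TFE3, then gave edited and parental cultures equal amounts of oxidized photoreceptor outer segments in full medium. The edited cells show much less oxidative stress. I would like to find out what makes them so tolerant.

First find out whether they ingest as much, since poor delivery would mimic tolerance. Fibroblasts lacking these factors can take up less even when fed, though reports conflict and your epithelium needs its own check.

Titrate labeled segments in both lines, going higher in the edited cells. Wash early, exclude surface-bound signal, and measure label per milligram of protein above vehicle. Choose doses giving equal internal loads, then compare stress after equal times, remeasuring load. A persisting difference supports real tolerance. If you cannot reach overlapping loads, report tolerance as unresolved.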